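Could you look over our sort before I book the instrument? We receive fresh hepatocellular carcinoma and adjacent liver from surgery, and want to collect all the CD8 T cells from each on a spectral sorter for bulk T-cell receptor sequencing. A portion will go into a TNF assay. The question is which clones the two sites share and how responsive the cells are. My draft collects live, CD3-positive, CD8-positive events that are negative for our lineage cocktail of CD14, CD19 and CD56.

Take CD14 out of the cocktail, give it a separate fluorochrome, and collect CD8 T cells whether or not they stain for it. Genuine liver T cells can display CD14, apparently acquired from myeloid cells. They are often around a tenth of the CD8 pool, sometimes nearly half, and can be severalfold commoner in tumour. They also respond strongly. Your draft could therefore remove different shares from the two sites, and sequencing cannot recover cells sent to waste.

1. Choose a fluorochrome that receives little spread, preferably on an Fc-silenced recombinant CD14 antibody, and use Fc block.
2. Keep CD19 in the cocktail, adding CD66b if you like. Remove CD56, which some CD8 T cells express. Do not substitute HLA-DR, CD36, TLR2 or TLR4, as the CD14-bearing T cells carry those too.
3. Select lymphocytes by scatter, followed by tight singlets and live, CD45-positive, cocktail-negative, CD3-positive, CD8-positive, CD4-negative events. This already excludes monocytes.
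4. Set the CD14 boundary within that gate using a fluorescence-minus-one control. Record the positive fraction, f, before any culture, and sort the whole parent gate.
5. Rule out T cell–monocyte pairs by confirming that both subsets have similar size, CD45 and T-cell receptor staining. Image some if possible. Paired blood should show very few positives.
6. For the TNF assay, sort some of each subset separately. If p and q are the responding proportions of CD14-positive and CD14-negative cells, the total is fp + (1 − f)q. Excluding CD14 would understate it by f(p − q).
7. Report the total and both subsets with their unstimulated values, because background subtraction hides constitutive production.

Findings vary between laboratories, and some CD14 may be acquired during processing. Check f in your first specimens, noting donor age, dissociation method and any freezing, to learn how much it matters in your hands.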